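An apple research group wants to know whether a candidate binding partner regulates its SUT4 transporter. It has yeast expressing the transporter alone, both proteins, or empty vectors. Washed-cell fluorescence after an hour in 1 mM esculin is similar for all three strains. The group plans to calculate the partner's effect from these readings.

Fluorescence per cell arises from background plus accumulated esculin: F = B + kVmaxS/(Km + S), where S is concentration and k converts uptake rate into signal. Taking Km as 8 mM for illustration, occupancy is one ninth at 1 mM and one half at 8 mM. With small Vmax, the first can vanish into B, concealing both transport and regulation. Therefore, use 8 mM at pH 5 with matched empty vectors, and confirm that 20 mM sucrose competes before comparing partners. Labs report mixed success, so verify the concentration by titration.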